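Each Hedgehog protein molecule uses up a cholesterol molecule as it matures. Fly cells cannot make cholesterol, so when they overproduce Hedgehog, ordinary medium can fall short and unfinished protein stays inside. The low secretion is easily blamed on sticking to membranes.

My other reading concerned mouse pups separated from their mothers and weaned early. Their stress hormone rises on recovery gel but hardly on chow, possibly through malnutrition. Both readouts can reflect supplies while seeming to report on something else.

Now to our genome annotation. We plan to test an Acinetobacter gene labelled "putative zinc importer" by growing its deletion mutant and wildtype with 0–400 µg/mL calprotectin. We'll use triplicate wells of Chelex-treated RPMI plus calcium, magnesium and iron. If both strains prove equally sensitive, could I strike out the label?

I too would be straining a limited supply, and whichever necessity runs out first sets performance. My counterpart to cholesterol, or to whatever the gel lacks, is manganese, which we don't replace and calprotectin also binds. Wildtype could import zinc perfectly and still stall beside the mutant. Unlike the pups' false positive, mine would be a false negative, costing us a correct annotation.

So the label stays until I've tested with zinc alone limiting. I'll run the main titration with 25 µM final MnCl₂ and no added zinc, covering the 17 µM or so that the highest dose binds. Other groups' experience is uneven, so I'll check against series with neither metal, 25 µM zinc, and both. A gap that opens with manganese and closes with zinc would support the label.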